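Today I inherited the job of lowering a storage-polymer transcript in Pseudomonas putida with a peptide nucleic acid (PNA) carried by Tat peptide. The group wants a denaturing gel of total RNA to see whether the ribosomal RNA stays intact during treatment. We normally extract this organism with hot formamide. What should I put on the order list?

Our experience with untreated cells can't answer this. In Salmonella given Tat-PNA, hot formamide yields shifted 23S and 16S bands although untreated cells extract well, while lysozyme followed by RLT buffer yields normal bands. Pseudomonas is untested, so I can't assume either outcome, and I could mistake a shift for damage. Changing preps costs little. I'll order lysozyme, RLT and miRNeasy columns, lyse with 0.5 mg/ml lysozyme, add 3.5 volumes of RLT and ethanol to 60%, purify, and inspect the conjugate-treated RNA beside untreated RNA on one gel.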